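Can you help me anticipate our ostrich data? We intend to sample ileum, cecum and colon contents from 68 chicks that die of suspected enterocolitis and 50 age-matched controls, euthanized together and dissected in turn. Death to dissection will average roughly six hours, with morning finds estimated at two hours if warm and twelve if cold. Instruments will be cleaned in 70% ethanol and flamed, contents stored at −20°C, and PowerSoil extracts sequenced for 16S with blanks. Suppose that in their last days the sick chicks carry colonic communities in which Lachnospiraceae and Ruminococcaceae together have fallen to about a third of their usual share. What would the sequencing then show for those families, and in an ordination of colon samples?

What we measure is each family's share of the extracted 16S copies, from living and dead cells alike. Anaerobes dying after their host therefore stay countable until their DNA degrades, and the colon remains largely anoxic meanwhile.

Could growth after death mimic the decline? Suppose there were no disease effect and our families made up roughly 45%. To dilute them to 15%, total bacterial DNA would have to triple, with everything else growing nearly fivefold while they stood still. That is unlikely in already dense colon contents in a cooling chick over about six hours. Smaller shifts are plausible, especially in cold finds or the sparser ileum. Controls also wait for dissection, and we can compare warm with cold finds to gauge the drift.

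Could extraction hide the decline? Tough Gram-positive walls can lower recovery, but bead beating and storage are shared by both groups, so they shouldn't erase a threefold difference.

We should see the two families together at roughly a third of their control share, with other taxa rising correspondingly. In a Bray–Curtis or weighted UniFrac ordination, sick colons should separate from controls, probably with more scatter and some overlap. That would mainly reflect the community before death, though it wouldn't tell us whether the change caused the disease.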